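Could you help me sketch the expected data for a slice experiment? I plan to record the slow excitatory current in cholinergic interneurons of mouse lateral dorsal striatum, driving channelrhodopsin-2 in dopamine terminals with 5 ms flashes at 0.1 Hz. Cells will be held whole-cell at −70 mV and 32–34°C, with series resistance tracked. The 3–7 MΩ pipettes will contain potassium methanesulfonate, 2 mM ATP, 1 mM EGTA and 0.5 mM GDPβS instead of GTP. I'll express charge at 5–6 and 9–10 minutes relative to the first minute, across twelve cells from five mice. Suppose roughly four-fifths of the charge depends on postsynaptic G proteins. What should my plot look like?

GDPβS competes with GTP at G proteins in the recorded cell while leaving the dopamine terminals untouched. If four-fifths of the charge requires these proteins, complete inhibition leaves 20% of the original response. The time course depends on diffusion from the pipette into the dendrites, which should take a few minutes in these large interneurons and be slower with higher access resistance.

One concern is that inhibition begins during the reference minute. Provided recording starts promptly after break-in, the error should be small: even a 15% loss of baseline charge would raise the normalised floor only from 20% to about 24%.

Another is rundown from washout or repeated terminal stimulation. A 20% loss from that source would move the floor from 20% to 16%, leaving the shape much the same. Rundown would have to be severe to mimic the whole decline, and interleaved cells recorded with GTP would show its actual size.

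The plot should therefore start at 100%, fall substantially by 5–6 minutes and flatten towards 20%. As rough estimates, sketch 30–50% remaining at 5–6 minutes and 20–30% at 9–10 minutes, with the middle point the less certain because it depends on dialysis speed. Show the twelve cells as connected points behind the mean, with higher-resistance recordings tending to fall more slowly. The late residual represents mostly charge that is independent of postsynaptic G proteins, plus any incomplete block.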